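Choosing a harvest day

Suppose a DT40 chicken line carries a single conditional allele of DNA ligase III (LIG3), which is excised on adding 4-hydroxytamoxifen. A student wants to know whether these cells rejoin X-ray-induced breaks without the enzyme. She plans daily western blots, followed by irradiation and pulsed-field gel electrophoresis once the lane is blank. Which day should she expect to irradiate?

In these cells, extract ligation activity collapses by days 2 to 3, when the band has barely faded. Apoptosis begins around day 4, so waiting for a blank lane risks measuring dying cells.

Follow activity instead: incubate 0.5–2 µg whole-cell extract with 50 ng linearized plasmid, ATP and magnesium for one hour at 25°C, then resolve the deproteinized products on agarose. Because results differ between labs, blot and assay the same extracts on days 0, 2 and 3. Expect joining to fall ahead of the band, and then irradiate on days 3 to 3.5.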